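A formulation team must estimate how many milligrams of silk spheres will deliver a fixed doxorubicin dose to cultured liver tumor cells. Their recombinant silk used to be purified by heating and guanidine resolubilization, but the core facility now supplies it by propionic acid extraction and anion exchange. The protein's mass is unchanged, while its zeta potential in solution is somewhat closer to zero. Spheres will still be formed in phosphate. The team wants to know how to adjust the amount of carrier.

Most people would first add more carrier, reasoning that less negative silk binds less cationic drug. Consider, though, how each measurement arises.

Zeta potential reflects the surface of whatever moves in the electric field. In the stock, that is dissolved protein. Assembly buries some residues and exposes others, possibly depending on the starting fold. Guanidine unfolds protein, whereas acid silk that skips it can retain extra beta-sheet. Solution rankings therefore need not survive assembly. The acid spheres can be about twice as negative and load over half again as much drug, although the evidence is thin and the mechanism unsettled.

It follows that the spheres must be measured. Salt out both stocks in ten volumes of 2 M potassium phosphate, pH 8, and determine sphere zeta potential in 10 mM NaCl. Expose 1 mg overnight to 1 ml of 25 µg/ml aqueous doxorubicin. Drug taken up leaves the liquid, so mass balance gives:

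Loading = (initial concentration − supernatant concentration) × volume / sphere mass.

The carrier mass containing the dose is then dose divided by loading, and it may well fall. How much reaches the cells requires a separate release measurement.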